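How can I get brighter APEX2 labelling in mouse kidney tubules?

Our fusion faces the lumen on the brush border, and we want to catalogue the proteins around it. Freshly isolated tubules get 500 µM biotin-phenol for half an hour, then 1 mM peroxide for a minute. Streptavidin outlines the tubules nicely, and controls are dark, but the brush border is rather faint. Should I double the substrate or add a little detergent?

That outline is where the tubular basement membrane lies, well away from your enzyme. You may already be labelling too much. Excess radicals probably saturate nearby targets and travel on to reactive residues in matrix. Dark controls cannot exclude this, since labelling at a distance requires APEX2 and substrate too.

Before adding anything, run a descending series of 500, 50, 40, 20 and 10 µM, leaving everything else unchanged. Go right to the bottom, because a tenfold cut may fall short. Stain for the fusion and biotin, and image across entire tubules. For each cell, calculate R = (brush border intensity − background) / (matrix intensity − background). Keep a dose with high R, overlapping peaks and dependable signal.

To identify the outline, treat labelled, fixed tubules with 0.05% collagenase for 30 minutes. Matrix signal should disappear.

This advice rests on limited HRP imaging in fly tissue, and applies to APEX2 only through shared chemistry, so let your own images set the dose. Redo the series if you switch to slices or another compartment.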